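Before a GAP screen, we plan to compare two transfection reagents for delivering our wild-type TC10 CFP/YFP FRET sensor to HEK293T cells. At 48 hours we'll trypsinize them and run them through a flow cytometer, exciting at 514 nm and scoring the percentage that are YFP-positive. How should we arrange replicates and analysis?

You are lifting live cells just before measuring them, which can reset their signalling. Indeed, trypsinization drops this sensor from nearly fully active to baseline, which is why GAPs must be assayed in attached cells, while suspensions suit GEFs.

To mislead you, however, that change must reach the quantity you score. Light at 514 nm excites YFP directly, without transfer from CFP, so a cell containing sensor counts as positive whether its TC10 is on or off.

Go ahead and trypsinize. Run three independent transfections on different days, with both reagents side by side each time. Gate on intact single cells, set the threshold using untransfected cells, and compare the paired percentages, counting each transfection as one replicate.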